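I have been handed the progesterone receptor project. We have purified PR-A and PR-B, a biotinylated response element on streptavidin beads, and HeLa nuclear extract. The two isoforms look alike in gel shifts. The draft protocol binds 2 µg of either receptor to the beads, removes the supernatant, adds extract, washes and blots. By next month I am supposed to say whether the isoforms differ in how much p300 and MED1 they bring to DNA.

The number I need to justify is that 2 µg. Gel shifts tell me about DNA binding, but coactivator recovery can rise and then fall as receptor increases. Isoforms that bind alike can peak several-fold apart, so a shared input could make the better recruiter look worse.

Staying below the DNA's capacity and removing the supernatant will not guarantee safety. Receptor might come off during incubation and hold coactivators in solution, although that explanation is untested. Evidence for the decline is narrow, so I need curves for my own proteins.

1. I will fix DNA, extract, volume, incubation and washes at their final settings, with agonist present.
2. I will use SRC-1, an established coactivator of both isoforms, as my benchmark. That keeps p300 and MED1 out of the tuning.
3. I will take each isoform through the entire pulldown in twofold steps from about 0.06 to 4 µg, alongside beads without receptor.
4. I will blot for SRC-1, for SRC-3 as a second coactivator, and for retained receptor using a shared epitope. A protein that binds the DNA beads regardless of receptor will control for loading.
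5. I will give each isoform the lowest input yielding near-maximal SRC-1 above background, even if the amounts differ, and confirm good SRC-3 recovery there. If the best signal lies at either end, I will extend the series. Faint bands call for trying less receptor as well as more.
6. I will compare the isoforms at those inputs on one gel, in three independent pulldowns, reporting absolute recovery and (coregulator signal − no-receptor signal) / receptor retained after the final wash.

That ratio can vary with dose and does not measure affinity, so I will check differences at neighboring inputs and by chromatin immunoprecipitation. If we need matched occupancy, I will match where neither isoform is past its peak. A new factor, template or extract means titrating again.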